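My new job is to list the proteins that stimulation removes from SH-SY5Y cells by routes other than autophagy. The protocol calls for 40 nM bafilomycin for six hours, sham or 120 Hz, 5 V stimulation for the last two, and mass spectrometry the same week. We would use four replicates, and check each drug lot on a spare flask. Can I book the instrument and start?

Every entry on this list would be defined by elimination: it fell while one route was shut, so it must have used another. But the evidence that the route is shut comes from cells spared the actual treatment. If treatment compromises the block, the same error enters every assignment, and replication will only make it look more convincing.

The spare flask never sees an electrode. In this cell line, stimulation can erase most of the LC3-II response to bafilomycin. Nobody has established whether degradation really resumes, but I could be filling a list of non-autophagic losses with ordinary autophagy cargo.

So I won't book yet. First I need evidence of inhibition from stimulated dishes. I'll cross vehicle and bafilomycin with sham and stimulation, keep the drug on the cells, and lyse right at the end of the two hours. Waiting could let markers return and give me false comfort. I'll rely on normalised LC3-II, since p62 shifts less and I might miss it.

Once the sham pair shows a clear drug response, I'll express the stimulated pair's difference as a fraction of it. Near one, I can proceed. Well below one, beyond replicate scatter, I can't label anything autophagy-independent. I would then try lysosomal protease inhibitors or ATG7 depletion, and validate those under stimulation too.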